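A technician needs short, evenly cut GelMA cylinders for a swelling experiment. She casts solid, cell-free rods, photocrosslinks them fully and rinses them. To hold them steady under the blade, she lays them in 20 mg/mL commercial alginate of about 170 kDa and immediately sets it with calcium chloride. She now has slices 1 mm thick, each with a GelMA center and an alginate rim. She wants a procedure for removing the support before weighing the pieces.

Most people would reach for a citrate wash, and here that is the right choice. The reason follows from tracing where each molecule has to go.

An alginate gel consists of chains joined by calcium. Citrate captures that calcium but leaves the chains at their original length. Removal time is therefore roughly the time needed to undo the crosslinks plus the time needed for the chains to reach the bath.

The second term can dominate when GelMA has been cured around alginate particles. Every chain must then cross the GelMA network, and long ones can remain for days. That arrangement calls for shortening the alginate beforehand by heating it at 80 °C for three days.

These rods, however, were fully cured before they met any alginate. The support lies outside the network and touches the bath directly. Long chains also had little opportunity to enter the rods before the calcium set them. With stirring, the second term becomes small, leaving only the dissolution of an exposed gel, which takes tens of minutes at this thickness. The alginate can be used as supplied.

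1. Prepare 55 mM sodium citrate in phosphate-buffered saline and warm it to 37 °C.
2. Immerse the slices in a generous excess, keeping them apart.
3. Rock them gently for about 20 minutes.
4. Inspect the edges under a microscope, and repeat with fresh solution if any rim remains.
5. Rinse several times to carry away citrate and dissolved alginate.
6. Equilibrate the pieces in the swelling buffer, then blot and weigh them.

Experience with alginate removal is mixed across labs, so confirm the timing on a spare slice. Once its edge comes away clean, process the rest in the same way.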